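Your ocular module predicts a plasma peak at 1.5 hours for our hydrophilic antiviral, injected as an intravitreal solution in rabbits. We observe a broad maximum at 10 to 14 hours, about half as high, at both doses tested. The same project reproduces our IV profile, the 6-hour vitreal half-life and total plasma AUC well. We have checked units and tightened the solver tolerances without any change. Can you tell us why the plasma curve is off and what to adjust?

Most likely, the model passes drug from vitreous to plasma too directly, while in your rabbits it is held somewhere along the way. Vitreal half-life only measures departure from the vitreous, and the onward step to blood can be about as slow. Your matching IV profile, vitreal half-life and AUC support the disposition, exit rate and amount absorbed, leaving the transit time as the missing piece.

Keep those parameters fixed and add an intermediate compartment with no elimination, or slow the existing ocular tissue-to-blood transfer. Start with a release half-life of 6 to 10 hours, which should roughly halve the peak and move it near your window without changing total AUC. Fit both doses together with one shared transit rate, and use two or three transit compartments if the rise is still too early.

Retention in the retina, choroid or iris and ciliary body is plausible, since aqueous turnover alone adds only an hour or two, but the fit cannot identify the site. Consider melanin binding if the rabbits are pigmented, or intracellular phosphorylation if this is a nucleoside analogue. If you dose a prodrug and measure its product, model that conversion instead.

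Not every drug shows this delay, so confirm it for yours. The quickest check is to deconvolve the plasma data against your IV profile and compare cumulative absorption with vitreal loss. The gap is the amount in transit, and assaying ocular tissues at about 6 and 12 hours may locate it. If the module cannot represent the delay, use the deconvolved input to drive the systemic model.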